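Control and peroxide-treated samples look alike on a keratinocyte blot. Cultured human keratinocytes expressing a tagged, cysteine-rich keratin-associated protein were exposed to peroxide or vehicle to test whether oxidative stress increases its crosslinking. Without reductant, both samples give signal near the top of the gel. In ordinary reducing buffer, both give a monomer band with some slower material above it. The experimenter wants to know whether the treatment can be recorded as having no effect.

**Likely cause.** The non-reduced readout may be saturated. Once a subunit is tethered, extra disulfides cannot make it count any more as oligomer. The slower material also suggests that your reducing buffer has not finished the job. Even 4% β-mercaptoethanol, about 0.57 M, can be a partial dose for a protein with this much cysteine.

**Remedy.** Titrate the reductant to find where weakly crosslinked subunits come loose while others remain attached.

1. Harvest fresh cells into reductant-free lysis buffer with 100 mM N-ethylmaleimide to cap free thiols. If this alone yields a measurable mixture in non-reduced lanes, compare those lanes.
2. Otherwise, make SDS aliquots of both lysates at 0, 1, 4, 10 and 30% final β-mercaptoethanol, working in a fume hood. These suggested doses have not been validated.
3. Give all tubes the same protein concentration, incubation time and heating, for instance 98°C for ten minutes.
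4. Run a ladder, the zero-dose pair, a reductant-free negative control as a diffusion barrier, and then the remaining vehicle and peroxide pairs. Sacrifice replicate lanes before middle doses.
5. Blot everything, including the wells, and divide each lane's oligomer signal by its summed monomer, dimer and oligomer signals.
6. Select a dose that leaves clear monomer and oligomer in the vehicle sample, and use it on independently prepared cultures.

**Checks.** More reductant should produce more monomer and less oligomer. A credible treatment effect points the same way at each informative dose. Disregard doses where both samples sit at the same extreme, and judge total expression from the 30% lanes only if their oligomers have dissociated.

**Limits.** Greater retention of oligomer shows greater resistance to reduction, which suggests heavier crosslinking without measuring the oligomer fraction inside cells. Support for the approach is thin, so rely on your repeats, and titrate again after changing the tag or lysis procedure.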